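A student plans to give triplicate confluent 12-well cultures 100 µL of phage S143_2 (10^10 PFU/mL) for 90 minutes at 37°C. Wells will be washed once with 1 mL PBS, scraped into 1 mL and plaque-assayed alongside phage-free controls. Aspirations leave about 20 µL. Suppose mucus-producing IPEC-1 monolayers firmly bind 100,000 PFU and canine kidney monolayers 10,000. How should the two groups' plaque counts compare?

The counts will be nearly the same, probably within about 20% of each other, despite the tenfold difference in binding.

The reason is that one wash leaves more free phage than either monolayer binds. Each well receives 10^9 PFU. If that sits in about 1 mL of medium, the first aspiration leaves 2 × 10^7 PFU. Adding 1 mL of PBS and aspirating again retains about 2%, or 4 × 10^5 PFU, all of which is collected with the cells.

IPEC-1 wells would therefore give roughly 5 × 10^5 PFU and kidney wells 4.1 × 10^5, a gap easily lost in plating error and variable aspiration. If the 100 µL is applied undiluted, both would give about 4 × 10^6. Phage-free controls cannot reveal this background because they contain no phage to carry over.

Each extra wash cuts carry-over about fiftyfold, so the student should wash four or five times, titre the last wash and include cell-free wells given phage. The tenfold difference should then be visible.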